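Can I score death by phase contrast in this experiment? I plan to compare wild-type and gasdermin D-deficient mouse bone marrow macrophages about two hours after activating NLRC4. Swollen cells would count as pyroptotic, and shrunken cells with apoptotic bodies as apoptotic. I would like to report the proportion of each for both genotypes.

Yes. Appearance can mislead when these knockouts receive nigericin to activate NLRP3, because they can swell despite active apoptotic caspases. Experience with that differs across labs, so it calls for a local comparison with ATP.

You are activating NLRC4. At about two hours, shape in that setting agrees with annexin V/propidium iodide staining and LDH release. Include unstimulated controls and keep to your time point, because apoptotic cells lyse later on. Then count the two shapes as you propose.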